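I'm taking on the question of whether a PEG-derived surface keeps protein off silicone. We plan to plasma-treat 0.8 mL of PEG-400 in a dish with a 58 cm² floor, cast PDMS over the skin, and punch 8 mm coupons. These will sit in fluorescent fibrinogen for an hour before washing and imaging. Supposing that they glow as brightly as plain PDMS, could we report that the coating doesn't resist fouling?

That claim assumes there is a coating on the coupons, and getting it there involves loading a flimsy sheet while it lies on a fluid. A crumpled sheet in shallows can settle on its low points and take weight. In deeper fluid it has no such prop, and probably ruptures and sinks.

Our sheet is the plasma skin, with low points 20–50 μm down, and the load is uncured PDMS. The PEG would be nearly 140 μm deep, well past the 50 μm or so at which transfer fails. So I'd effectively be comparing bare silicone with bare silicone. Equal fluorescence would say nothing about the coating, and we might abandon a surface that the protein had never touched.

For a fair test I need just 20–30 μm of PEG under the skin, which is 0.13–0.20 g in this dish. I'll activate the dish with Ar/O2, record its empty weight, and flood it with about 6 g. It will then drain under vacuum, mouth down at 35°, for an hour to start with and longer if the balance says so. I'll cast only on a closed, matte skin. Before any coupons go into fibrinogen, I'll require water angles of 20° or less at several spots on the rinsed slab, along with PEG infrared bands near 2860 and 3100–3650 cm⁻¹.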